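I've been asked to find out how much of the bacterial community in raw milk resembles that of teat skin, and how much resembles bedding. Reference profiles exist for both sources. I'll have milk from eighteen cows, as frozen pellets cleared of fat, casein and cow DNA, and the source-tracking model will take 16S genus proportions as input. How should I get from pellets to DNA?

The model needs fair proportions from cells that are packaged very differently. Whenever a measurement requires crossing a barrier, the best-protected targets tend to look rarest. I remember that in magnetic resonance work on fungi, a signal-boosting chemical can do nothing when merely mixed with the cells, probably because it can't get into their dense walls. The solvent may respond regardless, giving false comfort.

My equivalent comfort would be plentiful amplicon from the cells that open easily. Grinding helps the fungus, but in milk even vigorous bead-beating can give less Staphylococcus and Streptococcus, and lower Shannon diversity, than enzymes followed by beating. Surviving walls are probably responsible. I would then give too little credit to whichever source supplies those genera.

So I'll start with lysozyme and 100 U mutanolysin at 37 °C, follow with proteinase K at 55 °C, allowing half an hour each, and then beat and column-purify. Not every lab finds the same effect, so I'll compare replicate portions of one milk with and without digestion. The hardest beating isn't automatically the truest, either. I'll choose between gentle and hard settings by which better reproduces a known whole-cell mixture of staphylococci, streptococci, Gram-negatives and Corynebacterium.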